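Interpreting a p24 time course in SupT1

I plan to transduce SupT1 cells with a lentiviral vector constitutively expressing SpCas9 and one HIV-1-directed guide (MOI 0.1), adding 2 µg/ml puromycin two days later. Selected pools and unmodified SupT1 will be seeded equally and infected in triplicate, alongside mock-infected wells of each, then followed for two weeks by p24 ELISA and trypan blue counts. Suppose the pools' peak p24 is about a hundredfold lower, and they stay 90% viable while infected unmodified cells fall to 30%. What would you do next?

I would take this as strong suppression of HIV-1 replication, with protection from virus-induced death, and move on to confirming the mechanism and its durability. Sequence the guide's target site in viral DNA from the infected pools, and continue p24 measurements and counts for several more weeks. Repeat the challenge with independently made pools, including a non-targeting guide to formally assign the effect to the guide sequence.

The pools express Cas9 continuously and have been through selection, so could altered growth account for the difference? They would have to grow so poorly that they barely supported a spreading infection. At an MOI of 0.1, roughly 95% of transduced cells should carry one vector copy, and a pool averages out integration-site effects, so any growth cost is likely to be modest. A modest cost would tend to delay the p24 peak or trim its height, and is a poor explanation for a hundredfold drop in cultures that remain 90% viable. A defect large enough to matter would be obvious in the mock-infected counts you are already collecting. Cas9 toxicity would also lower viability, whereas these cells survive far better. I would not hold up the work for a separate growth study.

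The two readouts fit together, since less virus production means less spread and less killing. Insertions and deletions clustered about three bases upstream of the PAM would connect that protection directly to Cas9 cleavage.

The longer follow-up answers a question that two weeks cannot, because suppression by a single guide can be lost if the target site changes. Continued low p24 and high viability would show lasting protection, while a late rise would mark the limit of a real initial effect.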